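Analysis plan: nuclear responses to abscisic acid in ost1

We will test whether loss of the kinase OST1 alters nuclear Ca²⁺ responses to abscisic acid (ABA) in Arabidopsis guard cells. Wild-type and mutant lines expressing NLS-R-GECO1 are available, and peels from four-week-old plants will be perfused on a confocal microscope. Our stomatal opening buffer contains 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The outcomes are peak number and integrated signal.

The conventional choice is to take the baseline in opening buffer, but its 20 µM CaCl₂ is enough to provoke nuclear fluctuations, even at 50 mM KCl. ABA responses are also irregular, so the two are hard to separate afterward. The background can inflate peak counts, depress normalized amplitudes and make a weakly responding mutant resemble wild type. We will therefore record in buffer with no added CaCl₂ and no chelator.

Because the supporting evidence is limited and the mechanism unknown, we will first compare the two buffers over the whole recording period, including a vehicle-only switch. Traces without calcium should be flat. Otherwise, we will investigate calcium carryover and focus drift. We will also confirm that wild type still responds to ABA.

1. Stomata will be opened in complete buffer for three hours in light.
2. Each peel will move to the buffer without CaCl₂ only when mounted, since lengthy withdrawal could weaken responses. We will image a five-minute baseline at ten-second intervals.
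3. We will perfuse 20 µM ABA for 45 minutes, still without CaCl₂, so that the hormone is the only new stimulus.
4. A final five minutes in 100 mM CaCl₂ will test the sensor. Silent nuclei will count as nonresponders only if they brighten here.
5. Fluorescence will be converted to y = (F − F₀)/F₀, with F₀ the mean of the 30 baseline frames.
6. A rise and fall of at least 0.5 will count as a peak, provided this threshold clears our noise. Area under the curve will be the sum of (y₁ + y₂)(t₂ − t₁)/2 over consecutive frames during ABA treatment.

Both outcomes will be averaged within each plant before the genotypes are compared.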